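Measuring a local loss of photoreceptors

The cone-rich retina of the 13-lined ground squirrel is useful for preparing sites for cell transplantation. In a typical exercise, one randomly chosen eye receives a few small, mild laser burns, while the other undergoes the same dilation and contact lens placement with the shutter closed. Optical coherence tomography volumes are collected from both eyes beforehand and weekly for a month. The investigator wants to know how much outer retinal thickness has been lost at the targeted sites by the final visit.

Use the sham eye as the control and analyze the data in pairs. This design requires that the treatment leave the thickness of the opposite retina unchanged.

That requirement can fail when ground squirrels receive damaging intravitreal doses of sodium nitroprusside. The vehicle-injected eye may degenerate as well, so the difference between eyes understates the injury, and separate vehicle-only animals are needed. Here, however, the lesions are made by focused light. Its energy is absorbed at the targeted spots, and a few mild burns destroy tissue only in their immediate neighborhood. The other eye remains a sound reference.

Proceed as follows.

1. Register each follow-up volume to its pretreatment scan. Locate the burns, and mark corresponding positions in the sham eye, since normal thickness varies across the retina.

2. Segment the outer retina using identical boundaries throughout. Code the files to conceal eye and visit, although visible burns will make masking imperfect.

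3. Use the earlier scans to confirm that acute swelling has settled by the final visit. Record lesion width and the continuity of the outer bands along with thickness.

4. Average the sites within each eye, and calculate its loss as 1 − final thickness/pretreatment thickness.

5. Subtract the sham eye's loss from the lasered eye's loss. This gives one value per squirrel, as several burns in one retina are not independent replicates.

6. Report the mean difference and its confidence interval. For n animals with approximately normal differences, the interval is the mean ± t × s/√n, where s is the standard deviation of the differences and t is the critical value for n − 1 degrees of freedom.

Pairing accounts for age, season and anesthetic history, all of which the two eyes share. A separate sham cohort would use more animals and is unnecessary for this question.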